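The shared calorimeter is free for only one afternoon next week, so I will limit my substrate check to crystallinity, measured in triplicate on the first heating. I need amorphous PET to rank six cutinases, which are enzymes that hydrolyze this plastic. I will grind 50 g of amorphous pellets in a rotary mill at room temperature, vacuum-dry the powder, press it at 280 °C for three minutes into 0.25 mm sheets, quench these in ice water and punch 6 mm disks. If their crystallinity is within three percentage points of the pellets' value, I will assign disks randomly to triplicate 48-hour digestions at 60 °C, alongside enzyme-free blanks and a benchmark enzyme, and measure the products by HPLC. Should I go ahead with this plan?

Grinding at room temperature can warm and strain PET enough to create some crystallinity, but your next steps erase that history. PET melts at about 250 to 260 °C, so pressing at 280 °C removes those crystals. With a thermal diffusivity near 0.1 square millimetres per second, heat crosses a 0.25 mm sheet in under a second, making the ice-water quench fast enough to keep it amorphous. Your first heating then checks the material you will actually digest.

Chain scission is something that crystallinity would not reveal. Milling can break some chains, and residual water hydrolyzes ester bonds in the melt. However, you vacuum-dry the powder and hold it molten for only three minutes, so the loss of chain length should be modest. All six enzymes will meet the same material, and random assignment spreads any differences between sheets across them. A molecular weight measurement would be unlikely to change your decision.

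The disks will also continue to change during digestion. Absorbed water lowers the glass transition from around 75 °C toward your incubation temperature, allowing the chains to relax into denser packing, which can slow enzymatic attack. Substantial crystallization needs more mobility and is mainly a concern nearer 70 °C and above. Some ageing at 60 °C is likely, but every disk follows the same temperature history, and coping with it is part of an enzyme's performance over 48 hours under these conditions.

Finally, processing may leave small oligomers that leach out or are easily hydrolyzed. Your blanks will capture spontaneous release, and the readily accessible amount should be small beside the products of an active cutinase working on a disk of roughly 9 mg. The benchmark enzyme will show whether the batch is digestible.

I am fairly confident that none of these effects will undermine your ranking, and crystallinity is the right use of your calorimeter afternoon. Go ahead as planned.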